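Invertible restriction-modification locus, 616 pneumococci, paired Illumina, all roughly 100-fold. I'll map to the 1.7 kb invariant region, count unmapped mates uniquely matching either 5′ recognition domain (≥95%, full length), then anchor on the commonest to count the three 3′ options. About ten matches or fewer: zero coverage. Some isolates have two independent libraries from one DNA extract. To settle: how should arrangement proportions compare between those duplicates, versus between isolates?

Could intact loci fall below the cutoff? At 100-fold, ordinary inserts should give roughly 50 to a few hundred informative mates, well above ten. The 95% threshold allows about five mismatches per 100 bases, ample for sequencing error, and duplicates share any matching bias. False zeros should be rare.

Duplicates sample the same DNA mixture, so they differ mainly by counting noise: for 100 reads at 50:50, the standard error is about five percentage points per library, and more for smaller 3′ counts. Separate isolates have their own inversion histories.

Expect duplicates to agree within roughly sampling error, and isolates to differ considerably more, often in which arrangement dominates.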